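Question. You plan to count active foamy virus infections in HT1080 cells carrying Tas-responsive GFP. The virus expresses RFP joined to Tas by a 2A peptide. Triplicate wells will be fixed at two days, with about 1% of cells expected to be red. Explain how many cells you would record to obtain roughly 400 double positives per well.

Model answer. Requiring a second signal reduces the yield if that signal needs something the first does not. Requiring axon breakage, for example, misses worm neurons whose damage takes the form of kinks. With a constitutive viral marker, cells can be red without expressing Tas, and only about 10% activate the indicator by two days.

Here RFP is translated together with Tas, so red cells have already met the requirement, and the vast majority will be green. Active infections are also the stated target. The ordinary assumption of high overlap therefore holds. Complete overlap would require 400/0.01, or 40,000 cells, so I would round up to 50,000 per well.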